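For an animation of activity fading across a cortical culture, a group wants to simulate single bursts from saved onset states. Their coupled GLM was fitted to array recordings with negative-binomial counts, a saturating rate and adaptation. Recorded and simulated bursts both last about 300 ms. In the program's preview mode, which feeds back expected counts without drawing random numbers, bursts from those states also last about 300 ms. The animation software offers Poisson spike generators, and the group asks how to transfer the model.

Use the Poisson generators with the fitted parameters unchanged. The justification follows from how a burst stops.

Each electrode has mean count λ = λmax/(1 + exp(−H))^γ, where H is bias plus filtered spikes minus adaptation. At onset, spikes raise H, which produces more spikes, until λ flattens near its maximum. There are then two routes back to quiet.

One is chance. Negative-binomial counts have variance λ + λ²/r, and when λ exceeds the shape r, they contain many more zeros than Poisson counts. A run of zeros can topple an otherwise self-sustaining state. A model that relies on this route is likely to produce prolonged bursts when given a Poisson sampler.

The other is adaptation. Each adaptation variable follows c ← c(1 − dt/τ) + S·dt/τ, for spike count S. Sustained firing raises c and lowers H. If that outweighs the excitation, the burst ends without help from any fluctuation.

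Replacing S with its expectation removes the first route and leaves the second. The preview mode does precisely this, and its bursts still finish in about 300 ms. Adaptation alone therefore ends them on time. Poisson variance lies between that of the preview and that of the original sampler, so there is little reason to expect a different typical duration.

The transfer is the ordinary one:

1. Copy the biases, coupling filters, λmax, γ, and adaptation gains and timescales, retaining the bin width.
2. Load each onset state, including its spike history and adaptation values.
3. In every bin, compute λ, draw S from Poisson(λ), and update the filters and adaptation.
4. Run a batch of bursts and confirm that durations, sizes and electrode order resemble the recordings.

Individual bins may look smoother, but the fading that the animation is meant to show should be preserved. There is no need to refit or to add another source of noise.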